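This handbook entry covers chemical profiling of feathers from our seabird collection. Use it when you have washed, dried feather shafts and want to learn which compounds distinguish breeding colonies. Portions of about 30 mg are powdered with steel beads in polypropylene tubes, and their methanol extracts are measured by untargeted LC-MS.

1. Keep methanol out of the used milling tube. Beads scratch even reinforced plastic, and solvent then leaches contaminants that can suppress signals. Blank filtering cannot undo this.
2. Tip only the loose, dry powder into a clean, tared tube, because scraping or rinsing brings contaminants along.
3. Weigh it, then add methanol. Divide intensities by this mass to correct for losses.
4. Compare background in milled blanks extracted with and without a mock transfer, because this precaution rests on limited evidence from hair work and your tubes may differ.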